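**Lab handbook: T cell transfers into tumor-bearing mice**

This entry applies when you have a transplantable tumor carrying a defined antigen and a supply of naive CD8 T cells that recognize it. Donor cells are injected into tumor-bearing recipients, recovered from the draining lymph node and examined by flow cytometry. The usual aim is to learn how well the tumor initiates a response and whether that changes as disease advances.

1. **Build the experiment around established tumors with uninvaded nodes.** Within about a week of seeding, expect small melanoma lung nodules to activate naive cells while generating few IFNγ producers. Antigen is sufficient, and the failure needs neither spread to the node nor continued growth.

2. **Label any day 1 transfer as a positive control.** Its strong response probably comes from the injection, perhaps through dying cells stimulating antigen-presenting cells. Comparing it only with advanced disease makes the fading of that stimulus look like an effect of invasion.

3. **Include unchallenged mice, mice with invaded nodes and a stable, noninvasive line.** The first two supply the baseline and the late comparison. The stable line matters because aggressive tumors may reach the node between transfer and harvest.

4. **Verify node status at both ends of the assay.** Small deposits are invisible, so run quantitative PCR for a tumor transcript against a housekeeping gene. Take the cutoff from unchallenged nodes and test sensitivity with spikes of 1 to 1,000 tumor cells, aiming for about ten per million. Back this up with outgrowth cultures or fluorescently labeled tumor.

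5. **Use the same two harvest intervals throughout.** This equalizes antigen exposure time. Collect one cohort at 24 hours, before CD69 fades. Collect another at five days, restimulate with peptide for five hours and stain for intracellular IFNγ.

6. **Read the markers as a pair.** Poor IFNγ points to ignorance only when CD69 never rises. If CD69 rises normally, suspect incomplete differentiation. Use dye dilution to verify division, and assay IL-4, IL-5, IL-9, IL-10 and IL-17 to rule out a different effector program.

7. **Pilot each new model.** Findings vary among labs, and this expectation rests on limited work with lung melanoma and one strong foreign antigen. Leave the mechanism open, because either weak dendritic cell activation or suppressive factors draining from the tumor could be responsible.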